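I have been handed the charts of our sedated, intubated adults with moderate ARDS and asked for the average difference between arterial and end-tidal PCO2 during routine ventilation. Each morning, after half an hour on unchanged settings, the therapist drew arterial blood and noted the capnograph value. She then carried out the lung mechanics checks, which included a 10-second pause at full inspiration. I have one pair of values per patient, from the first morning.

I will subtract each end-tidal value from its arterial partner and average the differences as usual. The pause would matter if the capnograph had been read straight after it. A 10-second inspiratory hold followed by a 4-second expiration erases the average gap, leaving that breath about 1–2 mm Hg above arterial PCO2, so it would misrepresent routine ventilation. Here, both measurements were taken before the mechanics checks, during steady breathing. A later pause cannot have affected them, and the pairs need no adjustment.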